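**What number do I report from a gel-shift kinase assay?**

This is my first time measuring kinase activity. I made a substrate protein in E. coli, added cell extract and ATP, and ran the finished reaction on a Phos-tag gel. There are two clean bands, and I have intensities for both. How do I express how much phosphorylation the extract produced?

Most people would report f = slow/(slow + fast), but that also counts any phosphate attached inside E. coli, which can happen even to substrates without kinase domains. Its frequency is unclear, so test your starting protein with and without phosphatase. If it is already phosphorylated, treat the batch with phosphatase, unless your kinase needs priming, and repurify it so the enzyme cannot oppose your reaction. Removal may be incomplete, so rerun the assay with a complete reaction stopped at time zero. The number to report is f(end) − f(zero).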